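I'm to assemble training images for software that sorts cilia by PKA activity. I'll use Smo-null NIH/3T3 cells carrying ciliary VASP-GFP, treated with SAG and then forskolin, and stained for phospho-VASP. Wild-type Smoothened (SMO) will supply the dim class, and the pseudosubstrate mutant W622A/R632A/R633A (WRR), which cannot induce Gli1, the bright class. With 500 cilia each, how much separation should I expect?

My labels come from one assay and my images from another. The mutant earned its reputation at the end of a pathway, and I'll be photographing an earlier step in one compartment.

A failed final output doesn't tell me which intermediate readings have changed. A protein can be useless by one test and look normal by another.

Here the final output is Gli1 transcription and the intermediate is ciliary VASP phosphorylation. If WRR still lowers the latter, my expected separation could be too large by the whole gap between null and rescued cells. I'd be training the software to distinguish two dim populations, perhaps by irrelevant staining differences.

WRR can in fact suppress this reporter while failing to induce Gli1, for reasons nobody has established. So I should expect little separation, though labs' results are mixed and I need to check our lines. The mutation that does weaken suppression is A635S, designed to turn the pseudosubstrate into a substrate, and even that may fall short of the null signal.

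Before labelling anything, I'll run null, wild-type, WRR and A635S cells with 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes, confirming matched ciliary SMO in the expressing lines. I'll measure Gli1 mRNA alongside, and assign the image classes from measured phospho-VASP/GFP, starting with null cells as the bright set.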